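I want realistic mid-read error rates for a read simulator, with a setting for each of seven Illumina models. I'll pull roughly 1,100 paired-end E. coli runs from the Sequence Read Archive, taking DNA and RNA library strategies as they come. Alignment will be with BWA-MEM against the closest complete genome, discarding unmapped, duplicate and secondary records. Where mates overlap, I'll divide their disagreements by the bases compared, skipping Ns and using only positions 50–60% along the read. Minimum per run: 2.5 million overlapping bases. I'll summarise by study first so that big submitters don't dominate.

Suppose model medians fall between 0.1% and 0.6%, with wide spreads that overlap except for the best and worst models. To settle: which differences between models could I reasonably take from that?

Overlapping mates are two readings of the same cluster, grown from one library molecule. A base changed during reverse transcription or library PCR is already in that molecule, so both mates report it and agree. Disagreements arise essentially on the flow cell, during cluster copying, sequencing and base calling.

That settles whether mixing RNA and DNA libraries could create false differences between models. The extra errors in RNA-seq come largely from reverse transcription, which this measure cannot see. Base composition might shift rates a little, but these are all E. coli sequences read at the same relative position, and I would not expect anything approaching a sixfold effect. Both library types can stay in.

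I could reasonably conclude that the best model typically gives fewer mid-read errors than the worst, by about sixfold, as those machines are used in practice. I would not rank the five in between from these summaries. Their overlapping spreads mean that knowing the model says little about how a particular run will perform. Counting noise is not the cause, since 2.5 million bases at 0.1% still yields 2,500 disagreements, or roughly 2% relative uncertainty.

For the simulator, each model gets its median across studies as the default and its observed spread for drawing individual runs, with the middle settings described as broadly similar. Because either mate can cause a disagreement, I'll halve the disagreement rates to get approximate per-read error probabilities.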